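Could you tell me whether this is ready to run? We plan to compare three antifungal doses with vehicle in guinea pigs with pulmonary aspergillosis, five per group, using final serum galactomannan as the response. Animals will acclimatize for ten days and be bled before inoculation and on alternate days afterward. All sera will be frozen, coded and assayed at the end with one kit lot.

Drift between kit lots is the usual concern, but your single lot takes care of that. I would look instead at the starting measurement, which nobody will see until every animal has been used. Whenever a marker stands in for disease, a subject that is high beforehand can hide a real response, and finding out late leaves no chance of replacement.

Some uninfected rabbits have persistently high serum galactomannan, for unknown reasons. I can only suspect the same of guinea pigs, but if it holds, an animal that your drug has helped could look like a failure. Keeping it would understate efficacy, and dropping it would thin a group of five. Subtraction is no dependable rescue, especially near the assay's ceiling.

So make one change, and read the baselines while you can still swap animals. Assay a bleed during acclimatization, which should show whether your stock has the problem before you buy many reserves. Fix an eligibility cutoff in advance, starting from an index of 0.5 and checking that it suits uninfected guinea pigs. Confirm positives on fresh blood and replace those that persist. Test again within a day before inoculation, and randomize only once those results are in. The later sera can wait for your coded batch.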